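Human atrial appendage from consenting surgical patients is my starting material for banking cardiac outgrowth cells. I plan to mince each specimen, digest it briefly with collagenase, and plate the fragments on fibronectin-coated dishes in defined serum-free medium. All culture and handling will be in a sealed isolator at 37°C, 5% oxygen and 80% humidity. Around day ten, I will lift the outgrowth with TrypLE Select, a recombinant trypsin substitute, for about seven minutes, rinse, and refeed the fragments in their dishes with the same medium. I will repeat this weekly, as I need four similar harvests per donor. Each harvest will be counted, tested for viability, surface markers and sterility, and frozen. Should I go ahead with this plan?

Mincing and brief collagenase digestion will lose some cells, but they also loosen the tissue so that others can migrate out, and five percent oxygen is reasonable for small fragments. I see little threat to the first harvest there.

Water will leave the dishes faster at 80 percent humidity. The driving force is the gap to saturation, twenty points against about five in an ordinary incubator, so evaporation could be roughly four times greater. With lids, adequate volume and routine feeding, that should be manageable, and each medium change resets the concentration.

At harvest, some TrypLE will stay behind, with no serum to inhibit it. However, if a rinse and a refeed each dilute it twentyfold, only a quarter of a percent remains, so continuing digestion seems unlikely to matter.

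What does the enzyme remove during those seven minutes, though? It cuts after lysine and arginine, in fibronectin as well as in cell-surface proteins. The harvest and rinse can therefore carry away part of the coating and the matrix anchoring the fragments. In serum-containing culture, refeeding supplies fresh fibronectin and vitronectin, which adsorb and repair the surface. A defined serum-free medium generally supplies little of either unless they are deliberately included. The cells make some matrix themselves, but most of those producers have just been harvested. Fragments need to stay attached for cells to crawl out, and loose ones can be lost at feeding. The same surface would be digested three times before the fourth collection, so later harvests risk being smaller and enriched for cells that tolerate poor adhesion. Counting and marker testing would reveal that only after the tissue was spent.

I would go ahead with one change, moving the rinsed fragments to freshly fibronectin-coated dishes after every harvest and letting them attach in a shallow layer of medium. I am fairly confident that the original coating would deteriorate, though less sure how steeply yields would fall, and four comparable harvests depend on that surface.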